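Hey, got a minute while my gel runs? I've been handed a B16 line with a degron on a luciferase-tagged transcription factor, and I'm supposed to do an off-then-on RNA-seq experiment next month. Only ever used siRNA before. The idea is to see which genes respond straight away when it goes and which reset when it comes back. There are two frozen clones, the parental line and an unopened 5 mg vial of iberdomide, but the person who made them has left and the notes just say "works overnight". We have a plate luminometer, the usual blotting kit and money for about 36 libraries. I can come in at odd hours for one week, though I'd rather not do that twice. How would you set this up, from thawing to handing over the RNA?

Work out dose and timing by luminescence first, saving your odd hours for the RNA. Too much iberdomide can spoil recovery: after 100 nM or more, tagged protein can rise 3 hours after washout, then fall by 6 despite rewashing, possibly from retained drug. Around 10 nM may suffice, though your protein could differ.

Thaw all three lines, test for mycoplasma and freeze backups. Make 10 mM iberdomide in DMSO and freeze aliquots.

Test both clones at 0.1 nM to 1 µM, including 3, 10 and 30 nM, for 1, 2, 6 and 24 hours. B16 has mouse cereblon, so poor degradation may mean you need human CRBN. Follow each six-hour dose with three warm washes and read 3, 6 and 24 hours later. Take the lowest giving rapid, sufficient loss and lasting recovery, which may be partial, and confirm by blot.

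With the better clone, collect drug and matched DMSO samples at roughly 2 and 6 hours, then 2, 8 and 24 hours after washout, adjusting to your pilot. Three independent replicates make 30 libraries, leaving six for parental cells with and without drug.

Lyse subconfluent wells directly, freeze, and extract together with DNase, aiming for RIN above 8. Clean up brown RNA again, since melanin inhibits reverse transcription. Validate hits in the second clone by qPCR.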